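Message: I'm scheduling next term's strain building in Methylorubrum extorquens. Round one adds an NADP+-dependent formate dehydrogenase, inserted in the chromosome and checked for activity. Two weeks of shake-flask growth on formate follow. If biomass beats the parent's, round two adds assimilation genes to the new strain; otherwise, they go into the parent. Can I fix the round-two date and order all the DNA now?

Reply: Plasmid loss would ordinarily threaten a growth test that long, but your insertion is chromosomal. What puts the calendar at risk is that it branches on a result with two meanings. A tie can mean that an addition was unnecessary, or that it solved one problem while causing another, and those call for different next builds.

Your enzyme could ease an NADPH shortage while aggravating the reactive oxygen species (ROS) that arise when formate slows respiration. You would then return to the parent and spend the term installing assimilation genes in cells still short of NADPH. Whether this happens in your bacterium is unknown, and labs have reached differing results in other microbes, so make room to find out.

An NADPH source can be growth-neutral purely because of the oxidative damage that comes with it. Use those two weeks to grow both strains with and without 10 mg/L butylated hydroxytoluene, with matched solvent, three independent clones each, and ROS measurements. Branch on whether protection improves the engineered-to-parent ratio and lifts it above one.

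Reserve another week to confirm any rescue by inducing the cells' own defenses. Six hours of preculture with 10 µM menadione is the yeast starting point, and may need adjusting. Order the assimilation genes now, but leave a slot in round two for superoxide dismutase or glutathione reductase, chosen by growth and ROS in the combined strain.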